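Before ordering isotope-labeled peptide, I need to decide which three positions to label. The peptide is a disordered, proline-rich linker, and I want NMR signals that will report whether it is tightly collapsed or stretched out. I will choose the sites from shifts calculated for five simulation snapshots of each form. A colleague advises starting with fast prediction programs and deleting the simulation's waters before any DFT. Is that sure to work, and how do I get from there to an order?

Yes, for getting clearer calculated differences, that is the better route. With so few snapshots of such a peptide, a water shell wipes out most of the modest DFT separation between forms, even as it improves the absolute amide proton shifts. You could end up discarding useful labeling sites. Empirical predictors separate the forms better than DFT and cost far less. That does not guarantee a difference in your spectra, and the water effect varies between labs, so build a check into the selection.

1. Run UCBShift-X, SPARTA+ or PPM on all ten snapshots.

2. For each nucleus, divide the absolute difference between the two means by the pooled standard deviation, which is √[(s₁² + s₂²)/2] for equal groups. Shortlist scores above 3.29. Include every atom type, because type is a poor guide to success, and expect a short list.

3. If you need nuclei that those programs omit, choose several test residues before looking at any DFT output. Picking the continuum's winners would bias the test.

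4. Calculate those residues with the COSMO continuum at a dielectric constant of 78.4, using identical snapshots with and without waters within 4 Å. If waters consistently reduce the scores, screen the whole peptide without them. Retain them wherever useful scores hold or rise. If both versions fail, try different residues.

5. Before paying for a site whose score drops with waters, freeze each peptide snapshot and average its shifts over independent water arrangements until the means stop drifting. Keep the site if its separation returns. If the gap ends up far below the continuum gap, strike it off as a probable false positive.

Rank the survivors and order labels at the best three, or at fewer if fewer qualify.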